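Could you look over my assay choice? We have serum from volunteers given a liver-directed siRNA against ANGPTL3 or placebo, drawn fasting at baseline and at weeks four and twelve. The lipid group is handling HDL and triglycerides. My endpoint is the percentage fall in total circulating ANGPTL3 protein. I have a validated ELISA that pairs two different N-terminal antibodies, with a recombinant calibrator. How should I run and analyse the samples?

The usual choice is a two-epitope sandwich like yours, and its flaw is that it counts monomers together with trimers. That matters when someone wants the amount able to inhibit endothelial lipase, because serum ANGPTL3 appears to be mostly inactive monomer. Your endpoint, however, is total protein. Monomers belong in that count, so go ahead with your ELISA. You do not need a trimer-selective assay.

Put all visits from each volunteer on one plate, in duplicate, and balance the treatment arms across plates. Use one calibrator lot and include pooled serum controls on every run. Choose dilutions that keep both baseline and suppressed samples within the validated range, and decide beforehand how to handle values below the quantification limit.

For each visit, calculate the percentage fall as 100 × (1 − follow-up concentration / baseline concentration). Compare the arms using log concentrations adjusted for baseline, then convert the estimates and confidence intervals back to percentages. Report the result as the reduction in total serum ANGPTL3, which is exactly what you set out to measure.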